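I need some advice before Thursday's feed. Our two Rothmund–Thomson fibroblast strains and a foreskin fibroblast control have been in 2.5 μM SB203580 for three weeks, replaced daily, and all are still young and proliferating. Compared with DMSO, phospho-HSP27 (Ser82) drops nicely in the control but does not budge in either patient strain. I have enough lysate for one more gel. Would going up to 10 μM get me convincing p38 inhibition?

The unresponsive strains are both Rothmund–Thomson, and such cells can retain phospho-HSP27 with p38 blocked, probably through another kinase. Your control cannot validate the marker for them. The evidence is slim, so test each strain directly.

Stay at 2.5 μM and spend that gel on total MK2, which p38 itself phosphorylates. Run DMSO beside drug, with good separation at 45–50 kDa. Inhibition is confirmed if the DMSO doublet loses its upper, activated band with treatment and keeps the lower. A surviving upper band calls for checking drug and dosing. Without a DMSO doublet, draw no conclusion.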